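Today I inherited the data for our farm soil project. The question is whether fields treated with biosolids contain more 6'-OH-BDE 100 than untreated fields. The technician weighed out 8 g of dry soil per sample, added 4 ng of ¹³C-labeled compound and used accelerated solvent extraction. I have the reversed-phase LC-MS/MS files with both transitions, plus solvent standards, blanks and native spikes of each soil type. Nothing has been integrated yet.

I first need to decide what counts as analyte. This congener and its label both transform into an unidentified OH-pentaBDE that runs a little ahead of the parent in the same transitions. Accelerated solvent extraction enhances that in sediment, so I should look for it in soil. If I copied a narrow window from the standards, I would dismiss the product as interference and might miss weakly contaminated fields. The label would rescue the ratio only with equal conversion and a measurable amount of parent left.

I'll start by laying each soil spike over a solvent standard. If the earlier peak appears in both channels, I'll note its offset and its share of the area, since I have no established conversion fraction to rely on. That overlay is my justification for summing in this material.

Next I'll make the window wide enough for the pair plus matrix shifts, and let the labeled trace tell me where they sit in every injection. A native peak needs a coeluting labeled counterpart and the confirmation transition. Anything else stays out as a possible isomer. Where I see no parent, I'll still look for product and flag any detection based on it alone.

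The step that matters most is R = (native parent + native product)/(labeled parent + labeled product), using areas and treating standards, blanks and soils the same way. I'll fit R = a × (native/labeled concentration ratio) + b, then calculate ng/g as [(R − b)/a] × 4/8.

I'm assuming similar responses for the two compounds, which remains unproven. If the product's share differs between channels, I'll look into unequal conversion, standard purity or a hidden isomer. Sediment results can stay low by almost half even after summing, and soil might too. I'll therefore calculate label and native spike recoveries from the summed areas for both soil types and show them beside the field comparison.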